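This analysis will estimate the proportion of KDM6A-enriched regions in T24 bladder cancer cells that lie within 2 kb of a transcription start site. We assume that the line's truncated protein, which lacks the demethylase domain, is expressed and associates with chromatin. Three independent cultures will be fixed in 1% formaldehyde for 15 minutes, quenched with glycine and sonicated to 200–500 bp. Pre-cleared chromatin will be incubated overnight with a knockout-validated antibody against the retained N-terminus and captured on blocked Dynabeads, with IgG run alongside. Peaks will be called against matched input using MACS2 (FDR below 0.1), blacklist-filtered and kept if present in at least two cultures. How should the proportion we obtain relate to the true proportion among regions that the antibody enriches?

The fraction of retained peaks within 2 kb of a transcription start site will be read as a direct estimate of that fraction among regions the antibody enriches. If, for example, 60% of peaks are promoter-proximal, the true figure should be near 60%.

That reading would fail if a substantial share of the peaks arose from sequencing or peak calling and were distributed differently from real sites. Randomly placed false peaks would lower the proportion, because only a few percent of the genome lies this close to a start site. Preferential fragmentation of open chromatin or GC bias could raise it.

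The design leaves little room for either. Matched input shares the line's copy-number changes and mappability, along with much of the fragmentation and amplification bias, and the blacklist removes recurrent problem regions. An FDR threshold of 0.1 is lenient for one sample, but even if a tenth of the peaks were randomly placed false calls, a true 60% would fall only to roughly 55%. Chance peaks seldom recur at the same position in independent cultures, so requiring two of three should shrink that error to roughly a percentage point or less. Reproducible sticking of active promoters to beads or immunoglobulin would be visible in the IgG. The antibody is knockout-validated and its epitope is retained, so the truncation gives no reason to expect an empty pull-down dominated by noise.

The straightforward reading therefore holds, and the measured proportion should closely approximate the true proportion among detectably enriched regions. We will report it as the number of consensus peaks within 2 kb of an annotated start site divided by all consensus peaks, without adjustment for artifacts, stating the annotation used and giving the three individual cultures' values to show the variation.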